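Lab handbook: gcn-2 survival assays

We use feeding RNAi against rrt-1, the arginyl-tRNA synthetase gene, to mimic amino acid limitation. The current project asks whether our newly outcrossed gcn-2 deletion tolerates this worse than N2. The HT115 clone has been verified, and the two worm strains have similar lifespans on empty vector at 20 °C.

A quick run at full induction could wrongly label the deletion as no more sensitive than N2. Severe synthetase loss probably exceeds anything GCN-2 can compensate for, so both strains die early.

1. Grow bacteria overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline to maintain selection, then subculture with ampicillin alone.
2. **Pilot 0.1, 0.25 and 1 mM IPTG, and select a dose costing N2 about 15–20% of its lifespan.** This leaves room for protection to show. Few doses have been tested, so 0.25 mM is only a starting point.
3. Induce for three hours at a fixed density and begin with matching plate IPTG, because 1 mM plates could restore strong silencing.
4. Transfer worms at late L4 to avoid larval arrest.
5. Include identically induced vector for each strain, so that you can compare losses as 1 − (RNAi mean / vector mean).
6. Compare treated strains by log-rank test, allowing around a hundred worms or more per group because the gap may be only a tenth.
7. Measure rrt-1 by qRT-PCR, since unequal silencing can mimic sensitivity.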